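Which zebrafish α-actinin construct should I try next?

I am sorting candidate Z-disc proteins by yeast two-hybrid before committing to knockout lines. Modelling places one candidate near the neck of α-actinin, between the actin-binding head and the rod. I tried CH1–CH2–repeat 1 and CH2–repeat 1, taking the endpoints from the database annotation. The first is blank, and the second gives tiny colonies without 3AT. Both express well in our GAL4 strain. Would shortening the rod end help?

I would move the other end, into CH2 itself. Your preys share the whole of that domain, so they also share anything inhibitory inside it, and trimming the rod would leave it there. In the related β-spectrins, the first CH2 helix can hold binding near the detection limit even without CH1. Taking it off can strengthen an interaction greatly, although the binding site lies well downstream.

Find the corresponding helix on an α-actinin structure and place your forward primer immediately after it. Retain the rest of CH2, the neck and repeat 1, since the site could straddle them. Use exactly the same endpoint as your existing CH2–repeat 1 prey, which becomes the matched control.

Spot both on 0, 1, 2, 5 and 10 mM 3AT, continuing toward 200 mM if growth persists, with empty bait alongside. Compare their ranking, since absolute tolerances vary between systems.

For α-actinin this is an extrapolation, so keep the intact version in play. Before trusting a new positive, check for stickiness using point mutants of your candidate and an identically trimmed paralogue.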